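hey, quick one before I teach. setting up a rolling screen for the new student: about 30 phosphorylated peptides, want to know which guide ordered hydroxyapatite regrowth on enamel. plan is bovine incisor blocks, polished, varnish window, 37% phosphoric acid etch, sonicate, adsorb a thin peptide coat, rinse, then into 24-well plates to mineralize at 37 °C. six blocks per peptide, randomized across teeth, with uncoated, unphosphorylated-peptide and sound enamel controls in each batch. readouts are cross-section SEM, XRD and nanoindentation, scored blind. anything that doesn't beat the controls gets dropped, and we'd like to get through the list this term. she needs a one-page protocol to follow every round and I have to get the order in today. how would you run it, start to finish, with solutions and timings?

The mineralizing solution largely decides what this screen can detect, because etched enamel is already an oriented seed. Many remineralization recipes include fluoride, which promotes aligned, needle-like apatite without any peptide. Uncoated blocks could then look excellent, and useful peptides would be dropped for failing to beat them. Strongly supersaturated baths create a different problem by burying a thin coat under precipitate.

Depletion also matters. Two millilitres of a mild solution holds only enough calcium for roughly a few micrometres of mineral over a small window, so daily renewal is needed. XRD and indentation will partly sample the underlying enamel, but cross-section SEM can identify new growth against the uncoated controls. Residual acid and loose peptide are adequately handled by sonication and rinsing.

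For each round, polish the blocks, varnish around a 3 × 3 mm window, etch for 30 seconds, rinse, and sonicate in water for five minutes. Apply 50 µL of roughly 0.5 mM peptide in 10 mM HEPES, pH 7.0, for one hour in a humid box, giving uncoated controls buffer alone. Rinse three times. Place each block in 2 mL of freshly mixed, sterile-filtered solution containing 1.5 mM calcium chloride, 0.9 mM potassium dihydrogen phosphate, 130 mM potassium chloride and 20 mM HEPES, adjusted with potassium hydroxide to pH 7.0 at 37 °C. Add phosphate last. Incubate covered for seven days, renewing daily. Rinse, air-dry, collect XRD, indent to a fixed shallow depth, and finally fracture for SEM. Ten peptides per round should fit the term, instrument time permitting.

Order those reagents and run the screen as described, with two precautions. Keep the bath fluoride-free, since the risk of masking peptide effects is fairly high. Also treat the first batch as a check on these approximate timings, dropping nothing until uncoated blocks show sparse growth that a good peptide could clearly exceed. Confidence in the approach is reasonably high, but only moderate for the seven-day endpoint.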